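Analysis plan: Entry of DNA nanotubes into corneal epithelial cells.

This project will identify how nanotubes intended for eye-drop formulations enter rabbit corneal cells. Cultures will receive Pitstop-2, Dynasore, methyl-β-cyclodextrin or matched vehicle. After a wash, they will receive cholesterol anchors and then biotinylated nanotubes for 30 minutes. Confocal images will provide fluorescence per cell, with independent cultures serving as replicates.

The conventional analysis reads the percentage loss of internal fluorescence as a pathway's contribution. Its flaw is that pretreatment can also reduce binding, even to synthetic anchors. We therefore predict lower surface and internal signals, without specifying the size of the surface loss. That prediction rests on limited evidence from another system, and the following steps will test it here.

1. We will titrate each drug against cell health and surface binding, since the usable dose range may be narrow.

2. Buffer and treatment order will be identical throughout. A fluorescent complementary strand will show whether drugs alter anchor loading, a particular concern when methyl-β-cyclodextrin precedes cholesterol anchors.

3. After fixation, we will saturate external nanotubes with one streptavidin colour, permeabilise, and apply a second. Unpermeabilised controls must show almost none of the second colour.

4. From background-subtracted signals per cell, we will calculate S = treated surface / vehicle surface and I = treated internal / vehicle internal. We will not compare raw intensities between dyes.

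5. The primary comparison will be I against S. An I well below S will indicate probable impairment of entry beyond lost binding. Similar decreases will be reported as compatible with reduced attachment alone.

6. Because uptake need not be proportional to binding, I/S will serve only as a guide. We will vary nanotube concentration in vehicle-treated cultures and plot internal against surface signal. Treated cultures below this curve will count as taking up less than their binding predicts.

7. Before naming a pathway, we will repeat the comparison with click-chemistry anchors and unanchored nanotubes, and measure binding at 4 °C.

These controls are reasoned precautions and have not been validated as a set. Every reported decrease in uptake will appear beside its corresponding surface measurement.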